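Yeast that won't grow on guanidine might seem to need Hsp104, the protein it inhibits. Yet cells grow without Hsp104. At room temperature, the customary dose can be toxic in itself, possibly by disturbing sterol synthesis. Whenever a drug reaches the readout by two routes, its advertised target gets credit for both.

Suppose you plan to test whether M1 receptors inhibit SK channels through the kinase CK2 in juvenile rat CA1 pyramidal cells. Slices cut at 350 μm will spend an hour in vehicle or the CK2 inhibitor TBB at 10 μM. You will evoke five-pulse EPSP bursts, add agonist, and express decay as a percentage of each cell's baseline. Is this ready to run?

This plan also judges one target by an outcome that several processes control, so any second action will be counted with the first. TBB corresponds to guanidine, and decay to growth. An EPSP that is already prolonged may leave the agonist little room, falsely implicating CK2.

CK2 inhibitors can slow decay by themselves, even with SK blocked, and normalizing to a pre-incubated baseline hides this. TBB can thus appear to abolish the response while the agonist still halves SK current. Results differ between labs, so check your slices and revise the plan:

1. Compare raw baseline decay between groups. Wash TBB onto untreated cells for 20–30 minutes, with and without the SK blocker apamin. Slowing in apamin makes an apparent block inconclusive.
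2. For the primary readout, use perforated patch in 1 μM TTX and 10 μM XE-991. Step from −50 to +10 mV for 100 ms and measure the tail current on return.
3. Record at baseline, in agonist, then in 100 nM apamin.
4. Compare the fraction of apamin-sensitive current remaining in TBB and vehicle. Blocking a required kinase should move it toward 1.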